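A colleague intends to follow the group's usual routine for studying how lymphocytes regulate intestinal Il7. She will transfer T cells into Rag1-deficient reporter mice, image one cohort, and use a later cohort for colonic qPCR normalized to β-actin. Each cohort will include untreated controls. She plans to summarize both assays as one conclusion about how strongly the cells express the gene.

The two assays should not be merged. Following transfer, summed reporter light drops and the colon wall becomes thinner, while the Il7/β-actin ratio edges upward. Neither number describes a single cell, and the ratio's rise has no settled explanation among expression, cell makeup and reference drift. Not every lab sees this pattern, and separate cohorts would confound her check with animal and timing differences. She should collect images, qPCR with two more validated references, and histology from the same colons at one endpoint. Approve the plan once it reports each readout independently, with epithelial size alongside.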